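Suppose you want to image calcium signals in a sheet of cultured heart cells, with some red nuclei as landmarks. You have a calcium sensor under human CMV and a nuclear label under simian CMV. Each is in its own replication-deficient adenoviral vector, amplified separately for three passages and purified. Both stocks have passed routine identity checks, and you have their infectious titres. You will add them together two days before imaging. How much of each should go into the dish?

Ordinarily you would dose by titre, and the weakness of that approach is that a virus can lose its transgene and still be counted. This matters when human and simian CMV sit in tandem in one adenoviral genome. They are only about 61% identical, yet they can recombine during growth and all but erase the gene between them in a few passages. For that arrangement, you would pair CMV with something unrelated, such as EF1α, and examine the viral DNA.

Now look at where our promoters are. Each genome has just one, and the stocks were grown apart. No gene lies between two related promoters, and mixing the vectors on heart cells does not create that arrangement. You have no reason to rebuild anything.

So go ahead with the familiar calculation. For each vector, multiply the cell number by the desired infectious units per cell, and divide by the titre to get the volume. Try a few ratios, and choose one that gives healthy cells, a clear calcium signal and enough landmarks.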